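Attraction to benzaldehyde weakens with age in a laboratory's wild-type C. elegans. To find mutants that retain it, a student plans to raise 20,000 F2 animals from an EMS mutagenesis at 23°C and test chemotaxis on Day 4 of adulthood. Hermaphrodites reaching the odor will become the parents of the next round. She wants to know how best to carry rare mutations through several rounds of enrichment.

If m carriers reach the odor and each independently leaves offspring with probability p, the mutation is lost at that step with probability (1 − p)^m. Small broods add further risk afterward. Enrichment therefore depends on fertility as well as chemotaxis.

By Day 4, self-sperm are nearly exhausted, so males are required. Even mated, old mothers have reduced broods, and an early, temporary dose of FUdR can increase their output. Avoiding the drug because it inhibits hatching can thus work against recovery.

She should give 25 µM FUdR at 48 hours after egg preparation and wash the worms onto seeded, drug-free plates at 72 hours. At 144 hours, she should select without azide and cross the responders to unmutagenized Day 1 males. Recessive alleles become homozygous again in the F2, so she should repeat the pulse and selection there.

The gain is unexplained and only lightly documented. She should first measure p and viable brood size in treated and untreated wild type, each with and without males, and size her collection accordingly.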